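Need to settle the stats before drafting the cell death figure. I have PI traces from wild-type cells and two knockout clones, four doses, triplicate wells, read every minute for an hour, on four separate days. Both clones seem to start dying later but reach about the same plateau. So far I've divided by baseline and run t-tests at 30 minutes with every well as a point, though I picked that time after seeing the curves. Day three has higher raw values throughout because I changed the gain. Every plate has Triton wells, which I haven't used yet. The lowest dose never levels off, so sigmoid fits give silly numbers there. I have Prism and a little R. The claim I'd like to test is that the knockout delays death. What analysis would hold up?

Reduce each trace to a time to reach a fixed level of death, and compare genotypes with day as the replicate, so n is four. The current t-tests won't hold up because wells aren't independent and the time was chosen after looking.

First rescale each well as (F − baseline)/(Triton − baseline), using Triton wells from the same plate and ideally the same cell line. This gives the fraction of maximal PI signal and handles day three's gain, provided the detector wasn't saturated.

Next, interpolate when each trace crosses a threshold and stays above it for three readings, which needs no curve fitting. I'd use half the wild-type plateau for that dose and day, applied to all three lines at the three doses that level off. Take logs of the times and average the triplicates.

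In Prism, run a two-way repeated-measures ANOVA with genotype and dose both matched by day. Use Dunnett's test to compare each clone with wild type, averaged across doses, or within doses if the delay clearly varies. Back-transform the differences to report fold delays with 95% confidence intervals. Keep the clones separate, and require both to show the effect.

For the lowest dose, show the curves and compare area under the curve over the full hour as a secondary measure, bearing in mind that it can't distinguish later death from less death. If any wells at higher doses never cross, don't drop them or enter 60 minutes. Lower the threshold for all wells, or use area there too.

To support delay specifically, also report the difference in plateau, averaged over the last five minutes, with its confidence interval. A nonsignificant test alone doesn't establish equal plateaus.

In the figure, show mean traces beside the crossing times, with points joined by day. Since you've already seen these data, check that thresholds of 25% and 75% agree, and if the result is borderline, confirm it in new experiments with the analysis fixed beforehand.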